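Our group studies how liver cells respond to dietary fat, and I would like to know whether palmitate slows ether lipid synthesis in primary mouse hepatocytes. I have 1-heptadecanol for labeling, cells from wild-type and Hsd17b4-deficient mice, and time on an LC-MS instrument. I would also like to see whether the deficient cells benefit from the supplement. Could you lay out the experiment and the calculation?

The natural first attempt is to follow one labeled ether phosphatidylcholine (PC), or to total all the labeled species. Both can mislead. In wild-type HeLa cells, palmitate cuts labeled ether PC sharply but ether phosphatidylethanolamine (PE) only slightly. In HSD17B4 knockout HeLa cells, it restores labeled ether PE almost completely while PC stays put. Following PC misses that recovery, and totaling blurs both responses. The pattern isn't established for mouse hepatocytes, so let each class give its own answer.

1. Start from conditions workable in HeLa: 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. Treat both genotypes, and include vehicle cultures that get no heptadecanol.

2. Extract with a PE internal standard and a PC internal standard, determine protein, and measure PE(O-39:7) and PC(O-37:4).

3. For each marker, calculate peak area ÷ area of its class standard ÷ protein. Subtract the same quantity from the vehicle cultures to remove signal that did not come from labeling.

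4. In wild type, divide the value with palmitate by the value without it, once per marker. If these fold changes differ beyond replicate scatter, neither marker can substitute for the other. Keep both for the rescue experiment even if they agree.

5. Within each class, compare supplemented deficient cells with unsupplemented deficient cells, unsupplemented wild type and supplemented wild type. You need all three because a falling wild-type signal can close the gap while the deficient cells gain nothing.

The most important choice is to keep PE and PC apart all the way into the final figure. A PC decline by itself does not show that palmitate inhibits the pathway, and flat PC does not show that rescue failed. State what each class did, and if the deficient hepatocytes regain PE alone, write that palmitate rescues their ether PE.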